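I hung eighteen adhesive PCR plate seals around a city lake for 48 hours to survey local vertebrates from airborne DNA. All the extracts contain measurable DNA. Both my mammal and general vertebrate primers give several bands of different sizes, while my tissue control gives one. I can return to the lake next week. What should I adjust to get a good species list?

Replace the collectors. Seals are prone to this banding across kits and primers, and changing lysis time or cleaning out inhibitors is unlikely to cure it. Next week, hang dry sterile cotton gauze for two days, then extract it whole using DNeasy Blood & Tissue with an hour's lysis and no beads. Keep that pairing, since another kit or paraffin gauze could lose you around half your taxa. It hasn't been widely validated, so confirm clean bands of the expected size before ordering libraries.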